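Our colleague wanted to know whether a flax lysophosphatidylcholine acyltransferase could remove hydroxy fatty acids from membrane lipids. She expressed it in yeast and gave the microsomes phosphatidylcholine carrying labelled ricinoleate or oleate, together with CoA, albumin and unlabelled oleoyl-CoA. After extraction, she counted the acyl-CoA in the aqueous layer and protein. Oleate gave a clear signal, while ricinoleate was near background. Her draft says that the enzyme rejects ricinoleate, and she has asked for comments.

That conclusion could be backwards. Yeast thioesterases split ricinoleoyl-CoA roughly five times faster than oleoyl-CoA, and albumin shields only the latter well. Despite the unlabelled pool, transferred ricinoleate ends up almost entirely as free acid in the chloroform. She should separate that layer by thin-layer chromatography, add each free acid's counts to its acyl-CoA counts, subtract empty-vector background and divide by specific radioactivity. She should also run tubes with the CoA scavenger dithionitrobenzoic acid in excess over thiols. Release through CoA should nearly vanish, whereas phospholipase release should persist.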